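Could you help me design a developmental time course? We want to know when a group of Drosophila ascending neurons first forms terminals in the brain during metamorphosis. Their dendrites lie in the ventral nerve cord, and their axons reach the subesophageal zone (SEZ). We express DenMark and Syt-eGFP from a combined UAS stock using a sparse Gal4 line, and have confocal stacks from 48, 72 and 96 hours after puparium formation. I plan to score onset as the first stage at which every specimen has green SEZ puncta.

Your definition of onset needs a baseline from the reporter alone. The combined stock can produce aberrant green SEZ staining with unrelated drivers, which suggests expression without Gal4. Such signal could appear in every specimen, however sparse the line, and make you date the terminals too early. Ascending neurons really can terminate here, though, so masking the region would also be a mistake.

I would proceed in this order.

1. Give priority to a cross between the same reporter stock and a strain with no Gal4. Collect its pupae at each stage, and process them beside experimental pupae using the same antibodies and microscope settings. Secondary-only staining cannot replace this, because it does not reveal unwanted GFP.
2. Review any other drivers your laboratory has crossed to the stock, and flag SEZ patterns shared by unrelated lines.
3. Label your neurons with a membrane marker in separate animals at each stage, preferably as single-cell clones. Compare puncta with the axon branches section by section, since a projection can merge unrelated fibers.
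4. Derive a threshold for each stage from the spread among its controls. Define onset as the first stage with puncta that follow the axons and clearly exceed control signal at the same position. Treat any other target region the same way.
5. Repeat borderline stages with tagged Bruchpilot-short, again including animals without a driver.

For now, report dendrites in the nerve cord and axons reaching the SEZ. Mention the puncta, but explain that possible reporter background prevents you from dating output yet. Any pattern that the controls reproduce should be marked as background in the figure, which leaves terminals at that stage unproven without excluding them.

Support for this artifact is thin, and I cannot tell you its strength in pupae. Your staged controls will show that, and if their SEZ is blank, you can set the worry aside.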